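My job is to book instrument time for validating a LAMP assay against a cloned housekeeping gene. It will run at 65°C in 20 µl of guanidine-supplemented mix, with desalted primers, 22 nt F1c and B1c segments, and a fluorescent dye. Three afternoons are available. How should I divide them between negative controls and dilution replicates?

Any such schedule assumes the design is finished, but two of its segments close hairpins and have been sized as though they bound separate molecules. Pairing within a molecule is probably steadier than that rule allows, and unnecessary sequence may invite side reactions. If my 22 nt stems are like this, I could spend all three afternoons measuring avoidable background very precisely.

LAMP often becomes quicker or cleaner with both stems cut to 12-17 nt from their 5′ ends, so afternoon one goes to four FIP/BIP pairs, with stems near 17, 15-16, 14 and 12 nt. The other primers stay constant. Three positives and four no-template controls each makes 28 wells, run for 90 minutes. Performance doesn't change steadily with length, so I won't skip any pair.

I'll grade each by its worst control and keep the fastest in the best grade. Afternoon two is for about 20 negatives with that pair, and afternoon three for its dilution series in real sample matrix.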